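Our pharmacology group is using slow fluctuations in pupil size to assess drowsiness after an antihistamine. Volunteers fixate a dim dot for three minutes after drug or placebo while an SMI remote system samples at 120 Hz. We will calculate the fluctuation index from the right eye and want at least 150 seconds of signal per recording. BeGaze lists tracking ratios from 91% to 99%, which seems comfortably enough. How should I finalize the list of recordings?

First count the raw right-eye samples that have a diameter above zero and are not marked as blinks, before filling or filtering anything. Divide by 120 for seconds actually measured, and then by 180 for coverage. Your target requires 18,000 such samples.

The listed ratios cannot confirm this. SMI deducts nothing for blink-marked time and apparently never caps a blink's length, so a recording scored near 99% might hold only two minutes of right-pupil signal. If the drug causes prolonged eyelid closure, that hidden loss could also differ between treatments.

Next, find the longest blink per recording and provisionally reject those exceeding 5,000 ms. Judge any baseline window separately and more strictly. Strip 100 ms from both sides of blinks, finish cleaning, and apply your 150-second requirement to what remains. Report median and minimum measured and usable time, with exclusions by rule and treatment.

Support for the blink limit is thin, so revise it against your own durations. Plot coverage against the ratios, and examine both eyes' labeled traces wherever they disagree.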